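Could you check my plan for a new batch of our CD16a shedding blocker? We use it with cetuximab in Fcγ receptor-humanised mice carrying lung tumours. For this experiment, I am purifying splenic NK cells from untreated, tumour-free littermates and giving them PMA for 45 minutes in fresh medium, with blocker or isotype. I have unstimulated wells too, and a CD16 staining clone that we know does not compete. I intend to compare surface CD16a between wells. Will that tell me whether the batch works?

Most people would simply stain the stimulated cells and read preserved CD16a as blocked shedding, and here that is right.

That reading becomes unreliable for cells recovered from treated tumours. There, prolonged receptor engagement and local cytokines may lower surface CD16a despite an effective blocker, so an in vivo test relies on blood NK cells. Your cells come from untreated, tumour-free animals and receive a brief stimulus in fresh medium. They have met neither a tumour nor opsonised targets, and the rapid loss that PMA causes is dominated by cleavage.

Go ahead as planned. Add blocker or isotype before the PMA, then chill and stain all wells together. Gate live NK singlets without using CD16, set positivity with a fluorescence-minus-one control, and calculate 100 × CD16a⁺ NK cells / all NK cells. Confirm that PMA lowers this in the isotype wells, then ask whether the blocker keeps it near the unstimulated level. Less soluble CD16a in the supernatant would corroborate the result. If the receptor still disappears, suspect the batch or its concentration.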